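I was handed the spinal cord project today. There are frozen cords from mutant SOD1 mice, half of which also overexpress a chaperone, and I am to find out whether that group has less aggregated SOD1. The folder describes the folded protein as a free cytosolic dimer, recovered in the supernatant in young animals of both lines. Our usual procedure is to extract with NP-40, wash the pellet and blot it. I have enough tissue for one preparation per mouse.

I will put every cord through the usual NP-40 extraction, with matched input and identical, thorough washes, because uneven carryover of soluble SOD1 is my main practical risk.

Do I need anything harsher? I would if the healthy protein sedimented with actin filaments or another large assembly. A weaker pellet band could then mean that functional binding had been lost, even while aggregates grew. But folded SOD1 is a free dimer and stays in the supernatant in both lines, so there is no large normal pellet pool to confuse things. Stronger washes might only cost me real aggregates.

I will code the tubes, mix genotypes within batches, and include cord from a young animal as a background control. I will blot homogenate and pellet within the linear range, correct for the amounts loaded, and calculate the pellet-to-total ratio for each mouse. Then I will compare age-matched groups and show total SOD1 alongside. If the chaperone group has less in the pellet at similar totals, I will report reduced detergent-insoluble aggregation.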